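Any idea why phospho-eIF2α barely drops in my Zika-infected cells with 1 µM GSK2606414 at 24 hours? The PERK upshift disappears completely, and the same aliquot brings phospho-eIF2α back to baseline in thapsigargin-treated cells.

My best bet is that another kinase, probably PKR, is maintaining phospho-eIF2α. The lost PERK shift and your thapsigargin control together make a good case that the inhibitor is working. I'd consider three explanations, in this order.

1. PKR is responding to viral double-stranded RNA, which is plentiful by 24 hours. Either kinase may be sufficient, so blocking PERK alone changes little. Blot for phospho-PKR (Thr446) and total PKR, using transfected poly(I:C) as a positive control. Test its contribution with siRNA or a knockout, since the inhibitor C16 has off-target effects.

2. GCN2 is contributing. Infection and spent medium can activate it, and so can GSK2606414 itself at around micromolar concentrations, although your thapsigargin result makes that less likely. Try 30, 100 and 300 nM, keep the lowest dose that abolishes the PERK shift, and refresh the medium and drug a few hours before harvest. Phospho-GCN2 (Thr899 in human cells) is the marker to check.

3. Dephosphorylation is slower. Blocking PERK can reduce GADD34 induction, allowing phosphate added by other kinases to persist. Check GADD34 by qPCR if the kinase results don't explain things.

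The quickest step is to probe your existing lysates for phospho-PKR. Then compare control and PKR siRNA, each with and without inhibitor, in mock and infected cells. Use 10 to 20 nM siRNA about 48 hours before infection, and quantify phospho-eIF2α against total. A drop only with the combination means the kinases are redundant, whereas a drop with knockdown alone means PKR dominates. If neither helps despite good knockdown, try GCN2 knockdown next, then HRI. Include a viral protein on the blot, because these treatments can alter replication.

If your real aim is to switch off the downstream response, try 200 nM ISRIB and read ATF4 or puromycin incorporation. It won't lower phospho-eIF2α, and its rescue can be incomplete when phosphorylation is very high. For showing PERK inhibition during infection, the lost upshift is already your best evidence.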